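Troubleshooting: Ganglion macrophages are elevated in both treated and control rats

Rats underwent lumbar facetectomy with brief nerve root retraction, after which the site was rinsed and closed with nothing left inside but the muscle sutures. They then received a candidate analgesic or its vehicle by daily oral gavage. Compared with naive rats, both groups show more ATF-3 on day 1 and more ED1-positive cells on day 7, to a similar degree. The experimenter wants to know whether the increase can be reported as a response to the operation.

Macrophage counts in a ganglion reflect nearby implanted material as well as nerve injury. When a drug is delivered on a collagen sponge, even the buffer-soaked control sponge can bring macrophages into neural tissue that it probably does not touch. Raised ATF-3 cannot then pin the increase on surgery, since surgery without a sponge can raise it equally with less infiltration. Such designs need an additional group that has the operation alone.

Here the drug went in by mouth and no carrier was implanted. The vehicle rats already represent the operation, including its ordinary closure, so the usual reading is sound. Proceed as follows.

1. Confirm from the surgical records that exposure and retraction were alike in both groups, so that unequal injury does not mask a drug effect.
2. Check that naive and operated sections were stained together and that negative staining controls are clean.
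3. With the slides coded, count ED1-positive cells per tissue area in the ganglion and spinal nerve, and score the fraction of neurons with ATF-3-positive nuclei. Average the sections to obtain one value per rat for each tissue and marker.
4. Estimate the surgical effect as the operated vehicle group minus the naive group, at each time point.
5. Estimate the drug effect as the operated drug group minus the operated vehicle group. Give confidence intervals for both differences, since small groups can conceal a modest effect.
6. Compare the time course with pain behavior and inflammatory gene expression before describing the cells as damaging, because macrophages also take part in repair.

Report that the operation raised ATF-3 and macrophage density, and that the analgesic made no detectable difference to either. No further control group is needed for that conclusion.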